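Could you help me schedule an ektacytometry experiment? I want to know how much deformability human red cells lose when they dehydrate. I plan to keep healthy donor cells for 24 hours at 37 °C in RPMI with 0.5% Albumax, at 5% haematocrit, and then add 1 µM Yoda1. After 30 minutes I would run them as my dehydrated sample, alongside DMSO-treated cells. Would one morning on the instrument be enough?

You will need later slots. In that medium, 1 µM Yoda1 takes about 6 hours to produce detectable dehydration. Calcium and shape change within minutes, so a deformability difference at 30 minutes could not safely be attributed to water loss.

Dose early, and take Yoda1 and matched DMSO samples at 6 and 24 hours. Split every sample between ektacytometry and osmotic fragility, looking for a curve shifted toward lower tonicity. Do this for any early run too, because a late curve cannot describe the cells you measured earlier.

Check your stock and assay by giving fresh, washed cells 1 µM Yoda1 or DMSO at 2.5% haematocrit in 149 mM NaCl, 4 mM KCl, 2 mM CaCl2 and 2 mM HEPES, pH 7.4. There, 30 minutes at 37 °C is enough.

To confirm a late shift, weigh pellets before and after drying overnight at 80 °C, then measure ions by flame spectroscopy. Water should fall, with potassium loss exceeding sodium gain.

Book the instrument for 6 and 24 hours after dosing.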